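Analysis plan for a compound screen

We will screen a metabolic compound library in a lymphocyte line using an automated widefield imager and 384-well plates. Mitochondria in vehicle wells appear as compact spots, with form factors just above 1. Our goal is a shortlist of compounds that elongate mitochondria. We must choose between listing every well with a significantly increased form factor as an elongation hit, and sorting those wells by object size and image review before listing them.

The imager's scores arise from thresholding fluorescence into objects and calculating perimeter²/(4π × area) for each outline. A round spot gives about 1. A tubule gives more, but so does a budded spot or a group blurred into one object. This ambiguity, familiar from GM-CSF macrophages, follows from any dot-like baseline. How often each shape occurs in our lymphocytes must be checked.

We will therefore take the second option, since the first could put fragmenting or clustering compounds on the shortlist.

Wells with increased scores will initially be labeled "less circular." Their object lengths and areas will be compared with vehicle wells imaged on the same plate and day. A reviewer unaware of compound identity will examine high-scoring objects. Small budded or dumbbell forms among smaller fragments will count toward fission. Clumps that divide at altered thresholds will be flagged as possible optical merging, allowing that bud necks may also divide. Unclear wells will be repeated with live imaging at the matching time point.

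Compounds will enter the shortlist when they produce measurably longer, smooth tubules.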